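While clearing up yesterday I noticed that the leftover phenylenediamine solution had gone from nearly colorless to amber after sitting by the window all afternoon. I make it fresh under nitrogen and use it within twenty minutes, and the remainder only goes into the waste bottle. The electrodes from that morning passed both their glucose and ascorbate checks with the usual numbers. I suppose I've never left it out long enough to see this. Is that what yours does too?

Yes, that is normal for phenylenediamine. Once air gets back in, it oxidizes to colored products, and sunlight speeds this up, so an afternoon by the window is plenty to turn it amber. It says nothing bad about the solution you used that morning, and your usual glucose and ascorbate numbers show that the films were fine.

Keep making it fresh under nitrogen and using it within twenty minutes. The only time to act is if a batch is noticeably colored as soon as it dissolves, which usually means the solid has oxidized and needs replacing. Keeping the stock tightly capped and in the dark delays that, and the amber leftovers can go into the usual hazardous waste bottle.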